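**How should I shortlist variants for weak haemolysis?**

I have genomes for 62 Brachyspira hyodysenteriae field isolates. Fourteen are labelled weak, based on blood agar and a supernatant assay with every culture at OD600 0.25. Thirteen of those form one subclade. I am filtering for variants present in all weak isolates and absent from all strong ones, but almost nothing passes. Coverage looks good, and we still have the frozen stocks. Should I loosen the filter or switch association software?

Before doing either, retest the fourteenth isolate at a higher culture density. Some strains look weak on agar and at OD600 0.25 but match a strong reference at about 0.55. Such strains can carry the variants typical of strong isolates. Because your filter demands perfect separation, just one in the weak group can remove a marker that fits every other isolate. New software would inherit the same label.

1. Revive the outlier and a subclade member first, then the remaining weak candidates. Harvest independent cultures at OD600 0.25 and 0.55, within about 0.05, with a matched strong reference and known weak control at both. Use pilot growth curves to adapt the harvests to your medium and photometer.
2. Assay the supernatants on washed sheep erythrocytes, including sterile broth and detergent controls. Convert absorbance to percentage lysis with 100 × (sample − broth)/(detergent − broth), diluting supernatants that saturate the assay.
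3. Test each candidate against the reference within each density. Correct for multiple comparisons, and consider how large the difference is relative to control variation.
4. Keep the weak label only where lysis is clearly lower at both densities. Recode anything that catches up as strong in capacity and flag it as density dependent. Candidates with only the early measurement are unresolved.
5. Run your filter on the revised labels, then again without the flagged isolates to see whether the shortlist holds.

Don't recode the outlier just because of its position on the tree. That makes the association circular, and it may really have become weak independently. There is too little evidence to say how often isolates catch up. Nor is 0.55 a validated cutoff, so take a later sample if activity is still increasing.

Finally, if all your confirmed weak isolates belong to one lineage, the variants that pass may simply reflect their shared ancestry.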